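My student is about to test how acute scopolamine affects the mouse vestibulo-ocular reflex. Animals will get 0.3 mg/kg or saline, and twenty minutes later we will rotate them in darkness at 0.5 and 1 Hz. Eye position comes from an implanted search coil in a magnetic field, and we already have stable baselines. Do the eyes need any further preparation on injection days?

No, keep the preparation you used for the baselines. Scopolamine causes trouble when a camera must follow the pupil, because it dilates the eye and blocks the receptors that pilocarpine would use to constrict it. That is when adding brimonidine/timolol to pilocarpine in all groups makes sense. Your coil reports eye orientation whatever the pupil's size, so you need no constricting drops.

Calibrate as usual, record both groups at the same interval after injection, and remove quick phases. Then calculate gain as eye amplitude over table amplitude and compare the groups.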